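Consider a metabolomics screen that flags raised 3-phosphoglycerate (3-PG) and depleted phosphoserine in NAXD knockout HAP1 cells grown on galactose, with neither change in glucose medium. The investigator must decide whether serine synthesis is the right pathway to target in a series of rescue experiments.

Base that decision on a 10- or 30-minute [U-¹³C₆]glucose pulse. Although growth on glucose masks the block, a pulse given to galactose-grown cells reveals it, and labels 3-PG better than a day of labeled glutamine does. Spike a piloted dose into the existing medium of knockout and control cultures. After natural-abundance correction, divide M+3 by the sum of M+0 through M+3 for each metabolite. Strong, similar 3-PG labeling with less labeled phosphoserine and serine in the knockout places the block after 3-PG. With that pattern, direct the rescue work at serine synthesis.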